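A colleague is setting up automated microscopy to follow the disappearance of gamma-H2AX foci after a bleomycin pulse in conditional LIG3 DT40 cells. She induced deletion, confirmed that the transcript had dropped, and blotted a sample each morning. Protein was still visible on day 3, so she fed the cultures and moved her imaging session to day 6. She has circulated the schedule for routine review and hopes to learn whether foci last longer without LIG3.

The postponement is the thing to change. In this system, extracts lose nearly all their joining activity by days 2 to 3 while the band is still there. Apoptosis begins near day 4 and produces gamma-H2AX signal of its own, so day 6 images would be very hard to interpret.

She should induce again and let enzyme activity set the date. That means collecting induced and uninduced cells every day to day 5, with an extra harvest at day 3.5, and scoring apoptosis throughout. Each pellet gets three freeze-thaw cycles in hypotonic buffer, extraction with 500 mM KCl, clarification and dialysis.

For the assay, she should combine 0.5 to 2 µg of extract with 50 ng of cohesive-ended linear plasmid in 20 µl containing 20 mM HEPES at pH 7.5, 80 mM KCl, 10 mM MgCl2, 1 mM ATP and 1 mM DTT. After an hour at 25°C, she deproteinizes and separates the DNA on agarose. The joined fraction is the signal in circles, dimers and multimers divided by that signal plus the linear band. Control extract dilutions provide the scale. LIG3 dominates this reaction, so she need not isolate it.

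An empty product lane is convincing if raising the extract from 0.5 to 5 µg changes nothing, roughly 5 ng of purified LIG3 revives joining, and nick sealing of labeled oligo(dT) on poly(dA) has also fallen.

Imaging belongs between the activity minimum and the rise in death, typically days 3 and 3.5. Foci may clear normally because cells still use LIG4 and LIG1, and testing alternative joining requires disabling the canonical pathway. Nulls rescued with another mitochondrially targeted ligase would address both trace LIG3 and early apoptosis.

Experience differs among labs, and the mismatch was seen with a single antibody, so she should compare her own blots with activity.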